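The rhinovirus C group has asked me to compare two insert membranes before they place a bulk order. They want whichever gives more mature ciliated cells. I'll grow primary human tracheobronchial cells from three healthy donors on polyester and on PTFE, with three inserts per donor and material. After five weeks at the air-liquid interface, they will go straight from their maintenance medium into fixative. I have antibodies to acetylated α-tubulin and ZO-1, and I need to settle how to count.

The natural readout is the apical tubulin tuft. I do remember a setting where that misleads. In human airway cultures infected with rhinovirus C, replication is mainly in FOXJ1-positive cells, and only some of them are tufted, so tuft scoring puts hosts in the wrong lineage. The evidence is images without counts, and labs differ, which is why someone doing that experiment should type by FOXJ1 and compare both markers in their own cultures.

Does any of that touch my job? These inserts go from maintenance medium to fixative without meeting a virus. One proposed explanation is that infection shifts tubulin away from the apex, and I have no infection. The other is that the untufted cells haven't grown cilia yet, and I've been asked for mature cells, so leaving those out is correct. Under both explanations, tufts measure exactly what the group wants.

My procedure will be the ordinary one:

1. I'll rinse off the mucus and fix all eighteen inserts in 4% paraformaldehyde for 15 minutes.
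2. I'll quench in 25 mM ammonium chloride for 10 minutes, permeabilize in 0.2% Triton-X for 15, and block in 10% serum for 10.
3. I'll stain acetylated α-tubulin for cilia and ZO-1 for apical cell outlines, then add Hoechst and mount the membranes.
4. I'll image five random fields per insert, taking confocal stacks at 1 µm steps through the cilia and junctions.
5. I'll count the outlined cells and those bearing a tuft. The percentage of mature ciliated cells is 100 × tufted cells ÷ outlined cells.
6. I'll average fields within each insert and inserts within each donor, then compare the two materials donor by donor.

I'll run this with the two antibodies I already have and recommend the membrane that gives the higher tufted percentage across donors.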